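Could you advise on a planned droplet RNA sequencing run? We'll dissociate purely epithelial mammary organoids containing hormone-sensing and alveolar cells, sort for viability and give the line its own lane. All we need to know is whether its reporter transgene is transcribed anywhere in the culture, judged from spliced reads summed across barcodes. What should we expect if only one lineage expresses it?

Your cells begin physically linked, and any that stay linked will be recorded as one, with their contents combined. That is probably why epithelial doublet estimates can reach roughly 30% after sorting. It may well happen in your run, and someone naming a mixed-lineage cluster would first have to test it against a synthetic mixture of its parents.

To mislead, however, pairing needs a conclusion that depends on which cell supplied a transcript. You are summing over the whole lane. A reporter molecule came from your culture whether its droplet held one cell or two, and pairing cannot create a transcript that neither cell made.

Expect reporter reads in the total if either lineage expresses it at a detectable level. Use your usual dissociation and read the pooled result as planned.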